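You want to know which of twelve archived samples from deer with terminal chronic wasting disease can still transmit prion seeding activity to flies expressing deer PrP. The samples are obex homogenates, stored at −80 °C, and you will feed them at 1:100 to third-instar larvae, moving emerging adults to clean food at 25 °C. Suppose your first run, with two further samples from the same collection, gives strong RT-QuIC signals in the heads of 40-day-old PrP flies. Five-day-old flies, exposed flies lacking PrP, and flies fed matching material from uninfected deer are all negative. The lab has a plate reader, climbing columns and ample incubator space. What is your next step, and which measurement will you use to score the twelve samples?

The pilot gave strong signals in old PrP flies, and my first concern is whether that could simply be the meal. Terminal obex can be very rich in seeds, and RT-QuIC could detect a trace carried through metamorphosis. But leftover inoculum should be most evident in young adults, and the five-day-old flies are negative. It should also appear in exposed flies lacking PrP, which are negative too. A signal that emerges with age and requires PrP is what I would expect from propagation.

Could deer PrP aggregate spontaneously as the flies age, or could head tissue trigger the reaction? The flies fed uninfected material argue against both. Widespread contamination during handling is also hard to square with three clean control groups.

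Next I consider whether the pilot represents the twelve. They share a collection, tissue and disease stage, and prion seeds should be stable at −80 °C. Some may be weaker, but that is what the screen is meant to reveal, and I see no reason to change a dilution and incubation that worked for both pilot samples.

The climbing columns would measure neurological impairment, which varies with age and genetic background and need not track seeding. Testing the homogenates directly would be quicker, but would only show that they contain seeds, leaving transmission unanswered. Serial passage would address whether the flies become infectious themselves, which goes beyond the question.

So I would now feed all twelve samples at 1:100 under the pilot conditions and score them by RT-QuIC on heads from 40-day-old PrP flies, using the plate reader. Each sample gets three independent vials, and I would call it transmitting when head pools from at least two cross a preset fluorescence threshold in most replicate wells within the pilot's time window. My two checks are to run uninfected material and one positive pilot sample alongside. A negative will mean no detectable transmission under these conditions. I am confident this is the right measurement, and I expect, with somewhat less certainty, that most of the twelve will be positive.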